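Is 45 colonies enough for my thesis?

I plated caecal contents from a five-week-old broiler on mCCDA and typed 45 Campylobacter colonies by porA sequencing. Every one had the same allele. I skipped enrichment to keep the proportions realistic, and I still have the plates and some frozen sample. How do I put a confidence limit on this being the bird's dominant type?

Best answer: People usually calculate 1 − 0.05^(1/45), capping other types at about 6% with 95% confidence, but this describes only pickable colonies. Even with direct plating, equally abundant types often grow yet go unpicked. Yours could represent merely a fifth of the sample's reads, and further picking won't fix that.

Collect all the plate growth, including confluent zones, and deep-sequence porA amplicons from it and your frozen sample. The sample estimates abundance, subject to PCR bias, while the sweep shows what is culturable. Otherwise, report one type among 45 colonies, without claiming dominance or excluding abundant others.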